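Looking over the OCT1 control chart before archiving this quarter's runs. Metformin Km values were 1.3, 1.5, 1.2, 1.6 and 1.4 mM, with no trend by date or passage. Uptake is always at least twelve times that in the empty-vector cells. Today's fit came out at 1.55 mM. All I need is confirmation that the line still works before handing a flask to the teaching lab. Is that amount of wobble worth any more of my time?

No, the line is working, so hand over the flask. Your previous Km values average 1.4 mM with a standard deviation of 0.16 mM, putting today's 1.55 mM about one standard deviation above the mean. That is ordinary scatter for a cell uptake assay, and at least twelvefold uptake over empty vector confirms good OCT1 activity. Write the passage number on the flask and archive the runs.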